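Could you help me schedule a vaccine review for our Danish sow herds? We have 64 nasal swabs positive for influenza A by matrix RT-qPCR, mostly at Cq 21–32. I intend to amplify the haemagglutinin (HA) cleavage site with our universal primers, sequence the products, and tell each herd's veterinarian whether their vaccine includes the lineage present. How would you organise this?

Change the primers first. Universal pairs validated mainly on bird viruses can miss most European pig swabs, even strong positives, probably through mismatch. Align recent regional sequences separately for avian-like H1, human-like H1, pandemic H1 and H3. Design one pair for each, spanning 180–230 bases across the cleavage site, with little degeneracy and closely matched 3′ ends. Pool them at 0.2 µM per primer in one-step RT-PCR, sequence, and compare the lineages with the vaccine's. Expect most swabs below Cq 30 to work. Evidence is limited, so pilot every lineage before promising dates.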